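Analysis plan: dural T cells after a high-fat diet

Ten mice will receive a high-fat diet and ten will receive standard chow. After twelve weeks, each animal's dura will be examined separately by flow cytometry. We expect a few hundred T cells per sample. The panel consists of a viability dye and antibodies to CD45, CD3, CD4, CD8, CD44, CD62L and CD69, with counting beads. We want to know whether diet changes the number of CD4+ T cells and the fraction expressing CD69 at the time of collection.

The standard approach is to digest the fresh tissue and stain the suspension, and we will follow it. The order needs changing when dural cells must be stimulated for cytokine staining, because stimulation after digestion is reported to give poorer survival than stimulation of the whole membrane. Our panel reads surface markers as they stand at collection. It involves no stimulation, so the tissue can go directly into enzyme.

1. We will process mice from both diets in each session, under coded labels. After perfusion, each dura will be removed from the skullcap in ice-cold PBS.
2. Digestion will begin promptly and last 30 minutes at 37°C, using 1 mL RPMI supplemented with 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I.
3. Samples will be vortexed, pipetted firmly, passed through a 70 µm strainer and given two cold PBS washes.
4. Cells will be labelled with the viability dye and antibodies in a V-bottom plate, washed, and mixed with a known number of beads before acquisition.
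5. We will gate live, single CD45+ CD3+ CD4+ cells, setting the CD69 boundary with a fluorescence-minus-one control from spare tissue.
6. The number of CD4+ T cells recovered will be calculated as gated events multiplied by beads added and divided by beads acquired.
7. Each CD69+ fraction p will be reported with its CD4+ event count n and its counting standard error, √(p(1−p)/n), so that imprecise samples are visible.
8. With the mouse as the experimental unit, we will compare log cell numbers and CD69+ fractions between diets using linear models that include processing session. We will report both effects with 95% confidence intervals and apply Holm's correction to the two tests.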